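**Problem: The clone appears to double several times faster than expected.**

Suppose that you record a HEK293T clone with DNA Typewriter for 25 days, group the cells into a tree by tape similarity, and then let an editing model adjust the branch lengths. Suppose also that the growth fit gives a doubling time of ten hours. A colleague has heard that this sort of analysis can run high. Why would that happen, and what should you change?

In HEK293T DNA Typewriter data, holding a UPGMA topology fixed and re-dating it with SciPhy more than doubles the growth rate from a constant-rate model. The error comes in through the new branching times, because the same topology gives plausible growth when it is merely rescaled. Why those times go wrong remains unsettled. You can correct the analysis without that explanation, as follows.

1. Discard the re-dated times and return to the tape data. Do not assume that a better fixed topology would make re-dating safe.

2. Run SciPhy in BEAST 2 with topology and times both free. Give each tape its own editing rate, allow unequal insertion probabilities and fix the origin at 25 days. Budget about two weeks for 1,000 cells, and subsample larger sets, which may not converge.

3. Estimate the sampling fraction in the constant-rate fit. Setting it to sampled cells divided by counted cells takes about a sixth off the growth rate and implies roughly ten times too few cells. Expect an estimate about an order of magnitude below the counted fraction, and treat it as an effective parameter.

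4. If you cannot afford that run, build a UPGMA tree from order-aware distances and multiply every branch by 25 divided by the root height. Fit a birth-death-sampling model with these times fixed and the fraction estimated. Growth comes out slightly above the joint value, but branching falls up to several days earlier, so do not report node dates.

5. Calculate r as birth rate minus death rate. Compare exp(25r) with the final count and ln(2)/r with the known doubling time. If you let rates vary over time, check each period too, because unrealistic early growth can still match the count.

Drop the ten-hour figure and report the checked joint estimate, or the rescaled one if computing time is short.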